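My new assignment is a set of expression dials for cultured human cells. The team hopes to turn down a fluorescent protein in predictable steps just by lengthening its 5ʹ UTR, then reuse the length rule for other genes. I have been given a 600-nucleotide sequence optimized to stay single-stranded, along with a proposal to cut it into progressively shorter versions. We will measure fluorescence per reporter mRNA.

First I must keep repressive motifs from accumulating as the UTR grows. Optimizing against pairing skews composition, and can enrich cytosine-rich motifs that inhibit initiation in budding yeast. Simple cuts could give me a dial that tracks motif number, making our length rule useless for other sequences.

I do not know whether those motifs repress in human cells. I will exclude them as a precaution, along with known human repressive elements and upstream start codons, and compare equal-length versions with and without them. For other enriched motifs, length times the product of base frequencies estimates the copies to expect. I will tabulate actual counts too, including adenine-rich tracts.

Every version will keep the same first 45 or so nucleotides and start context, so that cutting does not change the recruitment site. I will reoptimize the interior under those constraints, check pairing in each whole transcript and confirm transcript starts.

The yeast expectation of roughly twofold over 50 to 500 nucleotides may not transfer. Still, I should warn the team that length alone might make a weak dial.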